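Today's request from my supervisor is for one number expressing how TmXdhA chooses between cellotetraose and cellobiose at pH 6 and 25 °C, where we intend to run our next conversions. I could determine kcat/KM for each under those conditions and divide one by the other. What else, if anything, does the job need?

It needs both sugars in one tube. At pH 5.5 and 30 °C, TmXdhA favors cellotetraose in a mixture despite nearly equal constants. Our conditions differ, so I have to check here. Inhibition by the acids is an untested explanation, and ordinary competition masked by imprecise constants and near-saturated single reactions is another possibility.

I'll mix the two at 5 mM each, in triplicate, and stop near half conversion, since a finished reaction would show no preference. Alongside, I'll run a dehydrogenase-free control and react cellotetraose alone to reveal any hydrolysis. Calibrated hydrophilic interaction chromatography with evaporative light scattering detection will resolve both sugars and both acids and give each fractional conversion, f.

My number is ln(1−f_cellotetraose)/ln(1−f_cellobiose). Comparing it with the kcat/KM ratio tells me whether they disagree, though not why. If they agree with tight errors, I'll use the constants for this pair at pH 6 and 25 °C. If the gap exceeds both errors and there is no hydrolysis, I'll report the measured selectivity and plan our conversions from mixture time courses.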